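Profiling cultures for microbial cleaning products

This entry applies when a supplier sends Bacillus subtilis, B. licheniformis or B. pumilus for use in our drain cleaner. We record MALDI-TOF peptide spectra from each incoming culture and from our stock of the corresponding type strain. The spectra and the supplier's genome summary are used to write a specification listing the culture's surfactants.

A type strain's spectrum can lack its species' usual lipopeptide even when the cluster is present.

1. Specify only products chemically confirmed in the supplied strain, because genes show potential alone.
2. Run a proven producer alongside, because a negative type strain cannot test your extraction.
3. Seek pumilacidins in surface extracts (50% acetonitrile, 0.1% trifluoroacetic acid), because they stay largely cell-bound. Supernatants often show the widespread bacillibactin.
4. Write "not detected" only after varying medium, time and fraction and passing producer and protein fingerprint checks, because absence alone proves neither error nor misidentification.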